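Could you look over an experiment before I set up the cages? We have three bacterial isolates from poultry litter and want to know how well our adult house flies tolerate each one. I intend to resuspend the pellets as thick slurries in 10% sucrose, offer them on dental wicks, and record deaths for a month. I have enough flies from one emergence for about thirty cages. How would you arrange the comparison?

Most people would start with one wick per cage, so the flies have to swallow the slurry. That risks measuring water deprivation along with infection. Sugar-only cages won't expose the problem, since those flies have something clean to drink.

In mosquitoes, the penalty can be several times larger with a mild strain than with a harmful one, making the mild strain look worse than it is. That evidence is narrow and may not carry over to flies, so build in a check.

1. Split the cages for each isolate and the control into two matched sets.
2. Give one set sterile water on a second wick, well away from the food, and change it daily. Leave the other set without it.
3. Renew all food wicks together, and never put clean sugar beside a slurry.
4. Plate about six guts per group from spare cages on selective agar after one to two days, and again later, in case water reduces exposure.
5. Subtract each treatment's median lifespan without water from its median with water, and present both.

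If you run short of flies, keep the watered set.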